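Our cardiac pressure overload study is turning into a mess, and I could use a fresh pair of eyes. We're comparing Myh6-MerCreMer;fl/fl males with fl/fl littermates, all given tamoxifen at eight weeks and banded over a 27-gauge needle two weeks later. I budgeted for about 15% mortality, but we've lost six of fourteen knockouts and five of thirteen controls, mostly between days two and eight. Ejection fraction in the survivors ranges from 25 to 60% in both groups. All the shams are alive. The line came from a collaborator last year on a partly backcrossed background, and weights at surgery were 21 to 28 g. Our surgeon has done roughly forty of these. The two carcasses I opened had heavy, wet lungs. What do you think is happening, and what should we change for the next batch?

Wet lungs and similar losses in both groups suggest acute heart failure from bands too tight for some mice. A fixed needle constricts larger aortas more, while mixed background and surgical variation add scatter. First plot deaths against weight, surgery date and litter, and check carcasses for bleeding or band displacement.

- Pilot a 26-gauge needle in mice within a 2 to 3 g range, trying O-rings if tying remains inconsistent.
- Measure Doppler gradients or carotid flow ratios by day two, with preset inclusion limits.
- Wait four to six weeks after tamoxifen and confirm normal baseline echoes.
- Add tamoxifen-treated Cre-only controls, since MerCreMer can impair function, although it cannot explain your control deaths.
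- Keep using littermates while backcrossing, and budget for 25% mortality until the pilot shows otherwise.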